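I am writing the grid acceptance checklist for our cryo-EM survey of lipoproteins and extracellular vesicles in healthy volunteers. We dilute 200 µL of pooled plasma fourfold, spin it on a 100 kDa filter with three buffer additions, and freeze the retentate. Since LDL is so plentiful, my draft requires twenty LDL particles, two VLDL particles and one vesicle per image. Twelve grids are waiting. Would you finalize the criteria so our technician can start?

Drop the LDL and vesicle requirements, because they would reject good grids. Your filter retains immunoglobulins, fibrinogen and much albumin despite washing. Each image superimposes all that protein through the ice, producing a granularity that obscures LDL, however plentiful, while larger VLDL still shows.

Give your technician these rules:

1. Pass thin vitreous ice with discernible VLDL, meaning filled spheres of roughly 30–80 nm without a bilayer.
2. Accept a grainy background as normal.
3. Record 18–25 nm candidates only as putative LDL.
4. Note the occasional bilayer vesicle, around 50 nm, but never require one.
5. Set the VLDL threshold and image numbers from pilot counts.

For clearer VLDL and vesicles, use a 35 nm size exclusion column, which clears the background but also depletes LDL and HDL. For LDL sizes, pilot density ultracentrifugation or use NMR.

The evidence for masking is qualitative, so the fraction missed is unknown. You can check it by imaging equal amounts of purified LDL in buffer and spiked into your retentate.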